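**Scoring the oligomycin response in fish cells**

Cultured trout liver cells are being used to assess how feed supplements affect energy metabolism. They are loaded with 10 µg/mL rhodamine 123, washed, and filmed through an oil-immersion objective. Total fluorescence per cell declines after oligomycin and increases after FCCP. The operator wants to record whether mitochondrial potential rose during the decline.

Nuclear dye follows cytosolic dye, whereas total fluorescence comes mainly from quenched mitochondria. Oligomycin can darken these and imitate hyperpolarization. This is known in insulinoma cells, so check whether it happens in yours.

**Action:** Isolate mitochondrial detail with a spatial high-pass filter, then use its maximum projection through time to select nuclear regions that always remain clear. Read those regions from unfiltered frames, subtract background, and normalize to baseline. Verify a rise with FCCP. Score hyperpolarization only when nuclear fluorescence declines. A decline confined to the total and filtered mitochondrial traces does not qualify.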